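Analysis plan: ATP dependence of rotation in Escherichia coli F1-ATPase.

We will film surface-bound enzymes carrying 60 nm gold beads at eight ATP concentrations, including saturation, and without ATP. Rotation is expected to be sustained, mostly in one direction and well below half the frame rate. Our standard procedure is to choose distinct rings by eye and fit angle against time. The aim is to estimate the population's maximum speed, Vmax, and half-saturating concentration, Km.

Each track combines orbital motion with position noise, so a working motor can appear as a blob. In wild-type yeast F1 with these beads, timing hand-selected rings yields a Vmax roughly 20% lower than selecting and measuring by power spectrum. Both give good Michaelis-Menten fits with similar Km. Whether the bacterial enzyme shares this gap is unsettled, but if so, our fit would conceal it. Timing blobs by angle would lose turns as noise carries them across the center.

We will therefore also analyze the saturating recordings as follows, using these starting settings.

1. We will track all beads, removing pairs by brightness or orbit radius, and tracks that hop between beads.
2. We will calculate the two-sided power spectrum of z = x + iy, giving forward power F and reverse power R.
3. We will score directionality as sum(F − R)/sum(F + R). Sums will run from 10 Hz or 5% of typical speed, whichever is lower, to half the frame rate.
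4. For pausing beads, we will retain the longest stretch above one-third of that bead's maximum speed.
5. The center of a Gaussian fitted to F − R will give revolutions per second.
6. Acceptance will require scores of at least 0.15 overall and 0.2 while spinning, with a Gaussian area at least 80% of the area under F − R.
7. We will estimate false positives from ATP-free movies and reverse detections, adjusting score thresholds as needed.

Next we will measure our chosen rings by both angle and spectrum, excluding traces with over 2% of points within one-third of the orbit radius from the center. Disagreement will prompt inspection of center crossings, pauses and frame rate. We will then compare the rings' spectral speeds with those of all other rotors, pooling enough to resolve a 20% difference. The yeast spread of about 15% between molecules will guide initial numbers.

If the rings are slower, we will adopt spectral selection throughout. If neither comparison shows a difference, we will retain our standard procedure.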